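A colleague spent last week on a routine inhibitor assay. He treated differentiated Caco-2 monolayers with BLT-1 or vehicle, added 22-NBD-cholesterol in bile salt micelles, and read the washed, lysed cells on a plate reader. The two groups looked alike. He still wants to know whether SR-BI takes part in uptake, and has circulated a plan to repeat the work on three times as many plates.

The extra plates are unlikely to help. Under these conditions, NBD typically stays near 100% of vehicle even when BLT-1 would suppress 21-methylpyrenyl-cholesterol uptake by over 60%. His result therefore does not exclude SR-BI.

He should run both probes side by side with 10 µM BLT-1. A decrease confined to pyrene would support specific inhibition. Reports conflict, making this local check essential. Nor should he label NBD passive before testing its response to carriers, ezetimibe and transporter knockdown: high-dose ezetimibe can depress its uptake in Caco-2 cells, and so can deleting SR-BI in mouse macrophages.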